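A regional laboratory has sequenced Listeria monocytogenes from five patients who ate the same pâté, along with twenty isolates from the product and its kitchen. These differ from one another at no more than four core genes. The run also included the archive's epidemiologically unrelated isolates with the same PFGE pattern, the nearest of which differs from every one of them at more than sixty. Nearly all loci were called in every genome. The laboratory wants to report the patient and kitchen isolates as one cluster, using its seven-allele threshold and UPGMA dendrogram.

Descendants of one contaminating strain accumulate mutations independently, producing a largest internal distance, W. Outsiders have their own history, and the nearest lies at distance B. A cutoff T separates the groups cleanly whenever W ≤ T < B. If a lineage recently reached several producers, B can fall below W, and membership must be judged by clade on a rooted neighbor-joining tree. Here W is at most four and B exceeds sixty, so seven fits, and UPGMA joins all members before any outsider. Report the cluster as planned, with routine whole-genome confirmation.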